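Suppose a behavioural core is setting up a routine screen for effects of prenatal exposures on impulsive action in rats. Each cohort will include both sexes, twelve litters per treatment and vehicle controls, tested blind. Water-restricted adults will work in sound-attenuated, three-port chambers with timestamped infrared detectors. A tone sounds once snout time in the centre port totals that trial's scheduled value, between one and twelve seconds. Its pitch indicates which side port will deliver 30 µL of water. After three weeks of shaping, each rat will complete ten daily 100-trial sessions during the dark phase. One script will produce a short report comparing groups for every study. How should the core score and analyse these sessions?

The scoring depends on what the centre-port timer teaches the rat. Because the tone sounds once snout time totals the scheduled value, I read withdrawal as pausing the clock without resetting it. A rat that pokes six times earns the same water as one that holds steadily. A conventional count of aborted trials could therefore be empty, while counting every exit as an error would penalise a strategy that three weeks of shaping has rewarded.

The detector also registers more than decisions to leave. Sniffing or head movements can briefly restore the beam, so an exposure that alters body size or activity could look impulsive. A minimum gap duration can remove much of that flicker. The harder question is how to treat real withdrawals that end in a prompt return. They are permitted, but so are early side visits, and they may be the same premature response abandoned at an earlier stage. Counting only side visits assumes that an exposure will show itself in responses carried through to the end.

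Logic alone cannot settle that assumption. Limited experimental evidence from this kind of task suggests that incomplete responses are several times more frequent, and can rise after prenatal exposure while completed ones show no detectable change. The difference tends to emerge at long holds, so pooling all trials can dilute it. This may not hold for every exposure, and general activity may contribute.

I would report withdrawal-and-return events and pre-tone side entries per trial as separate primary measures of impulsive action, with flicker and disengagement cutoffs chosen blind. Model each against treatment, sex, hold length and the treatment-by-hold interaction, dividing holds at a preset four seconds and nesting rats within litters.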